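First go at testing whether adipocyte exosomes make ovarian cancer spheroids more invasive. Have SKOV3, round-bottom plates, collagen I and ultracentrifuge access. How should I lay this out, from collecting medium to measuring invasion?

Condition mature adipocytes for 24 to 48 h in serum-free or EV-depleted medium. Spin at 300 g for 10 minutes, 2,000 g for 20 and 10,000 g for 30, avoiding the floating lipid. Pellet at 100,000 g for 90 minutes at 4 °C, wash in PBS and repeat. Check by NTA and CD81/TSG101 blot, and aliquot at −80 °C.

Seed 2,000 SKOV3 per well in ultra-low-attachment round-bottom plates for three days. Embed in 2 mg/mL collagen, neutralised on ice, and set at 37 °C for 45 minutes. A collagen underlayer keeps spheroids off the plastic.

Compare 10 and 30 µg/mL exosomes in low serum with PBS, identically processed unconditioned medium and an EGF positive control. Use eight spheroids per condition and three independent preps. Image daily for 72 h, normalising invaded area to day zero.

If only EGF works, the spheroids' own exosomes might be masking an effect. To check, reduce their secretion with a non-toxic dose of GW4869 and see whether adipocyte exosomes restore any lost invasion.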